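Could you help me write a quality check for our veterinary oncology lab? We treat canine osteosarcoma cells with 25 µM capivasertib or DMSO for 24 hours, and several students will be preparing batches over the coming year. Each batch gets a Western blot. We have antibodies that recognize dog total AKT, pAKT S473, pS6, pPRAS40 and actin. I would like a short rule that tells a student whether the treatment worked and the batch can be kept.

Base the rule on reduced phosphorylation downstream of AKT, and let batches pass even when total AKT drops. Long exposure to ATP-competitive AKT inhibitors can lower the protein itself, and 25–50 µM capivasertib for 24 hours is enough in some cells. Students who demand equal AKT bands could throw away good batches and keep weakly treated ones. Whether your dog cells lose AKT is something you will have to measure.

1. Run about three independent pilots at your exact dose and duration, with replicate DMSO samples. Check viability alongside them, and blot pPRAS40 because pS6 reports AKT activity only indirectly.

2. Assess loading with actin or a total protein stain, never with AKT. If every band fades, look for underloading, degradation or cell death.

3. For each target, calculate fold change = (band/actin with drug) / (band/actin with DMSO). Avoid relying on pAKT/total AKT, which doubles if AKT halves while pAKT stays put.

4. Record which way pAKT moves. Capivasertib usually raises it even though the bound kinase is inactive, but it can fall in some settings, so use the direction from your pilots. If it is unexpectedly flat while pS6 falls, check whether AKT loss is hiding a rise.

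5. Choose numerical limits from the treated pilots and the DMSO scatter, since there is no standard amount of AKT loss. Confirm that treated pilots pass and DMSO compared with DMSO fails, then fix the limits before anyone collects phenotype data.

Give the students this wording, with your limits added: "Keep the batch if loading is even and pS6/actin is reduced against matched DMSO, as confirmed by pPRAS40. Lower total AKT is an acceptable drug response and is not required."

Repeat the pilot whenever the inhibitor, cell line, dose or duration changes. At this high dose, a pass does not prove that a phenotype is specific to AKT.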